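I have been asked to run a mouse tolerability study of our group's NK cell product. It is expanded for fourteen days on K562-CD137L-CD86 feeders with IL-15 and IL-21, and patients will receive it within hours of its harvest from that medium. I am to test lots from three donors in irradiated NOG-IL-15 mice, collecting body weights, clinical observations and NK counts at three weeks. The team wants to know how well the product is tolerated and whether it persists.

This combination of cells and host is familiar. When NK cells expanded this way stay in cytokines until harvest, NOG-IL-15 mice lose weight 24–48 hours after transfer. It is usually temporary, but irradiation aggravates it and some donors make it drastic. If I only needed engrafted mice for another experiment, I would wash the cells and rest them without cytokines for the last 2–4 days.

Here, though, patients will get the cells straight after harvest. Resting changes their activation state, so I would be reporting on a preparation nobody intends to give. Any early weight loss from the actual product belongs in my results. The ordinary manufacturing schedule is the right one.

1. I will go over the expected timing of weight loss with the animal care staff and make sure our approved protocol and humane endpoints cover it.
2. I will expand each lot by the manufacturing procedure, keeping IL-15 and IL-21 present through day 14.
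3. I will randomize mice among the three lots and a vehicle group, balancing starting weights. All will receive 0.9 Gy four days before transfer, since the strain does badly with 1.5 Gy.
4. On transfer day, I will weigh every mouse, then harvest, wash and formulate the cells exactly as for patients. Cell recipients will get ten million in a single intravenous injection, and controls will get the same volume of vehicle.
5. I will weigh and examine the mice daily for at least three days, continuing until any loss resolves and acting promptly on the endpoints.
6. I will report each lot's greatest percentage loss and recovery separately, alongside vehicle, to distinguish the cells' effect from irradiation and handling.
7. At three weeks, I will count human NK cells in blood and spleen.

I am requesting three standard lots, with cytokines maintained until harvest.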